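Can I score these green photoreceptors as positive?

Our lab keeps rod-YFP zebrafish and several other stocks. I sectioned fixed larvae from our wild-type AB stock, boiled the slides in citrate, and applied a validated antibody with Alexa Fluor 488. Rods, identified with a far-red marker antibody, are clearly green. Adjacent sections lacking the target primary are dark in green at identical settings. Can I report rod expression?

Yes. Green rods are ambiguous when the fish carries YFP, which can survive a boil that quenches GFP and mimic the whole stain. Your larvae are wild type, so they contain no reporter to survive. The antibody is validated, and your dark control argues against autofluorescence or stray secondary binding. Keep the 488 dye, score normally and report rod expression.

Should you later stain the YFP stock, check an unstained boiled section first, since labs get differing results, and change channels unless the reporter is gone.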